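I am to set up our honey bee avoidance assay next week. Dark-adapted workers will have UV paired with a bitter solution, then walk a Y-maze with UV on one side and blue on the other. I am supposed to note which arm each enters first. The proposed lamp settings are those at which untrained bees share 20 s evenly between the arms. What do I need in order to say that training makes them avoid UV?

At those settings, only about a third will enter UV first even without training. UV catches up later, which hides the bias in the totals. Testing against 50:50 would hand me false avoidance.

Since I will score first entries, I will calibrate on them, trying several intensity ratios at a fixed trial length. I will confirm the best in fresh bees, inspecting entries and the time course separately. Above all, I will run controls with identical light exposure but no bitter pairing, and claim avoidance only if trained bees enter UV first reliably less often than they do.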